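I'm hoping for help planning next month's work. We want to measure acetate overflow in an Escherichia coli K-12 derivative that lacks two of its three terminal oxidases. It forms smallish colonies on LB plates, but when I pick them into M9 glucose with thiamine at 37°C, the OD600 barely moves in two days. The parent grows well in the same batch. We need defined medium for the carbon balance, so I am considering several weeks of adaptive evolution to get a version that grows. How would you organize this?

Try one passage on M9 glucose agar before evolving anything. Your transfer changes the food supply and the physical format together, and a respiratory mutant can fail at that transition while being quite able to grow in the broth. Evolution could cost you weeks and introduce mutations that alter acetate production.

The precedent is Bordetella bronchiseptica with only its Cta1 oxidase. It fails in defined broth directly from blood agar, yet grows about as well as wild type when it comes from the same defined medium set with agar. That is an unexplained, qualitative observation in one background, so this plan tests whether it applies to you.

1. Make M9 plates with about 1.5% agar and exactly the glucose, thiamine and salts in your flasks.
2. Revive both strains on LB, giving the mutant a head start so that colonies are ready together.
3. Restreak typical colonies of each once on the M9 plates. Incubate at 37°C and inspect daily, allowing several days. Time fresh LB plates to be ready alongside them.
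4. Suspend cells from each kind of plate in M9 and inoculate flasks at the same OD600. Use three independent flasks per strain and plate type. This is the decisive comparison, and equal density keeps a heavier inoculum from passing for a rescue.
5. Record OD600 and colony counts, plating on M9 agar if it supports growth. Turbidity can hold steady while cells die.
6. Sequence any recovered mutant culture alongside its frozen stock to look for suppressors.

If only the cells from M9 agar grow and sequencing shows nothing new, the previous medium is the likely explanation. For the acetate work, grow three single-colony starters per strain from M9 plates and dilute each to an OD600 of 0.1, keeping the parent's history identical.

If neither route works, the defect in this medium is probably real, and you can then consider supplements or evolution.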